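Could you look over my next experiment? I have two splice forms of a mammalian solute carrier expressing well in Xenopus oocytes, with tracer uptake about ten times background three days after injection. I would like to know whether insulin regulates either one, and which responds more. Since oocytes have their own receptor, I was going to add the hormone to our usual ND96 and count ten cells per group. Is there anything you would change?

Change the bath. The endogenous insulin response is much stronger without external potassium, and even the 2 mM in ND96 can conceal severalfold stimulation or put your splice forms in the opposite order. Extra replicates would only reproduce that answer.

Provided your carrier does not need external K⁺, keep ND96 for expression, then rinse into 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Stay in this solution for both 30 minutes of insulin (50 nM to 1 μM) and 60 minutes of uptake at 25°C, checking linearity. Run ND96 alongside, with untreated and water-injected cells in each buffer.

Subtract background, then report stimulated divided by basal uptake and stimulated minus basal uptake. Potassium removal can shift the two baselines unequally, so a smaller ratio may represent just as much added transport.

Before believing a negative, confirm that phospho-Akt rose. Name the buffer with any ranking, because this artificial bath shows what the carriers can do without establishing how strongly they respond in tissue.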